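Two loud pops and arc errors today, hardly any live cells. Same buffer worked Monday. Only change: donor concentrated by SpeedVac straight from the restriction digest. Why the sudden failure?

It's almost certainly salt. The SpeedVac removed the water but left all the digest buffer in your donor, which raised the conductivity enough to arc and kill the cells.

For the next attempt:

1. Precipitate the remaining donor with 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 volumes of ethanol. Chill for 30 minutes and spin at full speed for 20 minutes. A PCR cleanup column is quicker if your DNA is within its size and capacity limits.
2. Wash the pellet twice with 70% ethanol, since this is what removes the salt, then air dry it briefly.
3. Dissolve it in sterile water at about 1 µg/µl and check recovery. Keep the DNA to a tenth of the transfection volume or less.
4. Use fresh, healthy cells and a new cuvette, as arcing can damage the electrodes. Dry the outside, tap out bubbles and check that the liquid covers the gap.

Pulse a sample without DNA first. If that runs normally and the cleaned donor still arcs, desalt again or halve the amount. If it arcs without DNA, check the fill volume, program and contacts, then try fresh buffer and another batch of cuvettes.

You can still use the SpeedVac, provided you clean up the digest and elute in water first.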